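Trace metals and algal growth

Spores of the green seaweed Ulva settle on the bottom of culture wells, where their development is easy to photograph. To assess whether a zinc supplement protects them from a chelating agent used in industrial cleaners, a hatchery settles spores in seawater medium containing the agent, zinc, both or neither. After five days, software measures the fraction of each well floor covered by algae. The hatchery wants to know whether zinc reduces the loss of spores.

Coverage during treatment cannot settle this, because zinc might keep spores alive without letting them grow, leaving them as small as dead ones. Take the five-day photographs, then give every well ordinary seawater medium without chelator or extra zinc. Check that the spores remain attached, and photograph again about four days later. On each date, subtract coverage with chelator alone from coverage with both compounds. A gain appearing only after the change means that zinc preserved the ability to recover. This schedule is borrowed from limited chytrid evidence, so follow slow germlings for longer.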